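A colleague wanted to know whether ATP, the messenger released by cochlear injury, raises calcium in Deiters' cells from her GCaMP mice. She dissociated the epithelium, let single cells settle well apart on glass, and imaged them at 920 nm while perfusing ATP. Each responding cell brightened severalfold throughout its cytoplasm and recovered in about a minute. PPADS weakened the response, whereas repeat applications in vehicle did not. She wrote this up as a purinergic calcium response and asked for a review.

Check first what lies in the light path, since that decides whether the brightening needs another explanation. In excised cochlea, damaged epithelium can brighten under two-photon imaging even when it contains no indicator. That dim, diffuse signal is thought to arise when supporting cells shrink and change the optics of the packed tissue. It lasts roughly a minute and is reduced by PPADS, so work on intact epithelium needs identically ablated, indicator-negative controls.

Her cells sit alone on glass. There is no surrounding epithelium whose optics could change, and each large signal fills the outline of one expressing cell. The ordinary reading is sound, and she has no need to add a series of ablated littermates.

She should finish the analysis as planned. She can outline each cell, subtract nearby cell-free background, take F₀ from the period before ATP, and calculate (F − F₀)/F₀. She should then compare the paired change under PPADS with the paired change under vehicle, summarising by animal. Her conclusion can stand as written.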